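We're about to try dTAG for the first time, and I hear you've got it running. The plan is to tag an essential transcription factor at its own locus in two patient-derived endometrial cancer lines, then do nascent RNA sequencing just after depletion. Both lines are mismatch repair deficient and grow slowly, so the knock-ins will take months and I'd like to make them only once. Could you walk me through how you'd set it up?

I'd validate the fusion before committing to knock-ins.

1. Test both FKBP12 F36V orientations by cDNA for localization, degradation and rescue of knockdown, favoring a terminus shared by all isoforms.
2. Sequence the locus and check copy number in both lines, since variants can defeat guides.
3. Electroporate Cas9 RNP with two donors carrying different 2A-linked fluorophores, 800 bp arms and guide-blocking mutations.
4. Sort double positives and confirm that no untagged protein remains. Freeze two or three clones per line early, because these lines drift.
5. Try 50 to 500 nM dTAGV-1, with dTAG-13 as backup, and choose the earliest near-complete depletion, often 30 to 120 minutes.
6. Run TT-seq in triplicate with spike-ins, DMSO controls and degrader-treated parental cells.

If single cells won't grow, use twice-sorted pools.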